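An immunologist would naturally assume that mice with the same gene switched on belong in one group. Yet inducing Myc in the aging thymus regrows the organ in only a minority, for unknown reasons. Average all the animals, and a substantial immune benefit in a few looks like a slight benefit in everyone. Any mean does this when only some contributors respond.

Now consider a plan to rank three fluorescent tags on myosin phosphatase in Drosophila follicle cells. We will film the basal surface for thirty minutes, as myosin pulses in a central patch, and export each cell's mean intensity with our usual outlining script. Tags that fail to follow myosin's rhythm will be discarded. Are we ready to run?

Look at what the script treats as one group. The pixels are our mice, those in the patch are the responders, and the outline pools them with all the rest. But nonresponding mice merely dilute the benefit. Here we need a fact that no analogy could give us: the phosphatase moves toward the patch from elsewhere on the basal surface, leaving its cell-wide level nearly constant. Our other pixels actually lose what the responders gain. So filming more cells won't rescue us, and we could throw away three perfectly good tags.

Change the measurement first. Register each cell on its centroid and average the myosin channel over time. As a starting rule, put a small square inside the half-maximum contour of the brightest medial patch, clear of junctions. Just as you would classify mice before seeing their outcomes, place it without looking at the phosphatase. Keep the whole-cell mean for comparison, but judge each tag in the square, where it should cycle every six to seven minutes, about a minute behind myosin.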